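At first glance I'd have called any Pseudomonas colony that clears milk agar self-sufficient on milk protein. But clearing mainly reflects one enzyme, and feeding requires another, which some mutants leave their neighbours to supply. I take from this that evidence of one necessary step says little about the rest.

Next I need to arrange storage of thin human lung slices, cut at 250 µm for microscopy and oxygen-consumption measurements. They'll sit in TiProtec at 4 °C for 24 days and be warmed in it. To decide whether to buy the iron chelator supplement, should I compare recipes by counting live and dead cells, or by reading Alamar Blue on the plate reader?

Counting would check just one requirement, so every cell failing another would be scored a success. A sealed membrane is my cleared milk, and working metabolism is the missing second enzyme. I'd overrate protection and might pay for an additive that weakens my signal.

For 500 µm slices, the answer is to omit the chelators beyond two weeks. They leave about half as much activity at three weeks and a fifth at four, and live/dead counts miss the loss. I couldn't have deduced that, and can't assume it for mine: thinner slices get oxygen more easily and might benefit from chelation.

So I'll use the plate reader. Each donor will supply a fresh baseline and triplicate punches for both recipes. On day 24 I'll rewarm for three hours, assay for two, and choose by activity retained.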